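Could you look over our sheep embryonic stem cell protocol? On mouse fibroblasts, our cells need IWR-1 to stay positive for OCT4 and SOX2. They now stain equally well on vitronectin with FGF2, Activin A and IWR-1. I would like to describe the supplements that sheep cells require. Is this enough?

A withdrawal result reflects both the cells and their surroundings. Bovine cells need IWR-1 on feeders, probably to counter feeder WNT, yet can keep both markers without it for at least four passages in conditions like your new ones. Reports vary between labs, and sheep may differ, so test yours.

Grow two lines on vitronectin for five passages with 2.5 µM IWR-1, 3 µM CHIR99021, both or neither, alongside withdrawal on feeders. If only CHIR99021 alone erases the markers on vitronectin, your cells remain WNT-sensitive but can manage without IWR-1 over that period.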